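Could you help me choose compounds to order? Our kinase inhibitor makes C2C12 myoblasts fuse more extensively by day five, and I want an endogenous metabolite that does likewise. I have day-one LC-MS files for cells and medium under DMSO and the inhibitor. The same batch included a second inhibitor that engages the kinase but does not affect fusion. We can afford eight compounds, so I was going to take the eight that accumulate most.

Let your second inhibitor guide the purchase, since large accumulations may be irrelevant to fusion. Choose first the metabolites that shift with the effective inhibitor, relative to both other groups, and stay near DMSO with the ineffective one. Count drops too, because myoblasts may be exporting the very signal you want. Integrate every candidate in the raw medium files without an intensity floor, and favor any that rise, without rejecting undetected ones. The precedent is slim and drops can mean consumption, so confirm each exact molecule with a fusion and viability dose series.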